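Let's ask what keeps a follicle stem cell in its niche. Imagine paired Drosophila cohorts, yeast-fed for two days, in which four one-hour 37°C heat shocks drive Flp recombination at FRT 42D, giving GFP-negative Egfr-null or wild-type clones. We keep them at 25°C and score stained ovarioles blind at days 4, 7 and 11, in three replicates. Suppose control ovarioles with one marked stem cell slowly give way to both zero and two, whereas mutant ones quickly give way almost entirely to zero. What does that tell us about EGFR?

We can read each ovariole with one marked stem cell as a contest. If the marked cell is replaced by the daughter of an unmarked neighbour, the count goes to zero, and if its own daughter replaces that neighbour, the count goes to two. Equally fit cells should win and lose about equally often, which fits the slow drift in both directions that we see in controls.

Might the mutant stock simply have made fewer clones at heat shock? That would give us more unmarked ovarioles from the outset, but we are following changes within each genotype from day 4, after induction has ended. A smaller starting pool would not make the single-marked class shrink faster in proportion to its size, nor would it send that class to zero while hardly adding to two. Induction frequency therefore cannot explain the pattern.

The speed tells us that mutant stem cells leave the niche sooner than normal ones, and the direction tells us that their daughters almost never take over a neighbouring position. Whether the lost cells detach, differentiate or die is a question about mechanism that these counts leave open. Because the disadvantage falls on the mutant cells while their neighbours still have the receptor, we can place the requirement within the marked lineage itself.

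We conclude that a follicle stem cell needs its own EGFR to remain in the niche and compete for it.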